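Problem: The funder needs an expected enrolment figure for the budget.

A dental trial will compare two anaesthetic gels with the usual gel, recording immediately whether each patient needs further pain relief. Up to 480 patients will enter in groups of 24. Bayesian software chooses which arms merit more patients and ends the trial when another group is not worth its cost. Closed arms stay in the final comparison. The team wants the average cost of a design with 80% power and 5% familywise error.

Most people first adjust the stopping threshold and price the resulting average enrolment. That can put a price on an invalid design, because dropping arms by expected loss can raise false positives even without early stopping. The suspected cause, still untested, is that closed arms retain misleading early estimates.

Turn stopping off, and verify that a single-stage trial meets both targets with spare type I error. Next, enable dropping. With Beta(1 + successes, 1 + failures) posteriors, continue the arms offering the greatest expected gain in the probability of a correct final decision. Simulate identical gels at the full 480 patients, and lengthen the first stage in steps of 24 until familywise error meets 5%. This stage also sets your minimum spend.

Check power, and store each stage's gain and decision in both scenarios. Replay them, stopping when the gain is at most C/Q, the stage cost over the loss from a wrong decision. Keep the largest value meeting both targets.

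Validate on fresh runs, and budget from their average enrolment in each scenario, quoting the maximum too.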